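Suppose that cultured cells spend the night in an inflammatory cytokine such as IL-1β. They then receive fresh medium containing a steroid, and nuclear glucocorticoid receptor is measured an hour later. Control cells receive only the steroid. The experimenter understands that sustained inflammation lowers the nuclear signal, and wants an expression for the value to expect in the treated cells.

The cells experience two media. Let P = 1 if the first contains cytokine and C = 1 if the second does, with zero otherwise. Define Y = 100 × nuclear intensity / steroid-only nuclear intensity. The four possible means are described exactly by

Y(P,C) = 100 + aP + bC + dPC.

If inhibition requires both a slowly acquired state and ongoing signaling, neither exposure suffices alone. Then a and b are near zero, and d carries the effect. IL-1β in lung epithelial cells appears to behave this way, with d around −30.

The fresh steroid medium sets C = 0, so the product vanishes. Expect about 100, even after a whole night of cytokine. Borrowing the continuous-exposure value of about 70 assumes C = 1, which requires adding cytokine again with the steroid.

Subtraction isolates the interaction:

d = [Y(1,1) − Y(1,0)] − [Y(0,1) − Y(0,0)].

A negative value indicates more than additive inhibition. The evidence is narrow, and a small lasting effect remains possible, so estimate the coefficients by running all four arms, with identical medium changes, across independent experiments.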